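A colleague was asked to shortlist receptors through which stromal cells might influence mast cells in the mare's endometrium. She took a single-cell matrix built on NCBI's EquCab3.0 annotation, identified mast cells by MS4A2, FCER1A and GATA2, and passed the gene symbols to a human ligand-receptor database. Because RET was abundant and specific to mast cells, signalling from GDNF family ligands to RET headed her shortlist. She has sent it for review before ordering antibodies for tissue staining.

The order should wait until we know what this RET row encodes. The database trusts gene symbols, and in at least one EquCab3.0 annotation, reportedly release 103, the gene called RET appears to be tryptase. An abundant granule protease would then be scored as a receptor without triggering any error.

Her cell identification is sound. She should now rank that cluster's markers by fold change. If RET is prominent and both TPSAB1 and TPSB2 are missing, a wrong name is likely. To decide, she should retrieve the protein from her exact reference and compare it by alignment with human tryptases. Genuine RET has around 1,100 amino acids. A close tryptase match of around 275, with the catalytic histidine, aspartate and serine preserved, is strong though indirect evidence for tryptase, without specifying which of the two genes it is. Releases may differ, so she cannot skip this check.

If it is tryptase, she should correct the mapping, note the original symbol in her figures and rerun the interaction analysis. The RET pairings from that row would be artefacts, and antibodies should be chosen from the revised shortlist.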